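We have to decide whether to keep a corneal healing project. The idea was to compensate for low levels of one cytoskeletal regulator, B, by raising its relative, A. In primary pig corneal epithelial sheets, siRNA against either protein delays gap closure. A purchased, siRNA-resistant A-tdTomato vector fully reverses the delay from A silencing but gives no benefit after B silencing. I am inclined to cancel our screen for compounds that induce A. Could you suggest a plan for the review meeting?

Ask to defer the decision for one experiment with untagged A. Your compounds would raise the native protein, and you have tested only a fusion. An attached tdTomato could leave A fully able to reverse its own depletion yet unable to take over from B, so you risk discarding a sound idea.

Order siRNA-resistant A and B without tags, on vectors that make tdTomato independently. Test both, plus the purchased fusion and a marker-only vector, under each siRNA. Immunoblot for A and B to reveal unequal dosing, and benchmark closure against both unsilenced and unrescued sheets.

Agree on the decision rules beforehand. Continue if untagged A repairs the B defect, and use the level it reached as your induction target. Stopping is reasonable if B repairs the defect but untagged A does not, although it is abundant and reverses A silencing. Assess attachment separately, because restored closure would not guarantee it.

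Tell the meeting that this kind of false negative is possible but sparsely documented. The side-by-side test will show whether you have one.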